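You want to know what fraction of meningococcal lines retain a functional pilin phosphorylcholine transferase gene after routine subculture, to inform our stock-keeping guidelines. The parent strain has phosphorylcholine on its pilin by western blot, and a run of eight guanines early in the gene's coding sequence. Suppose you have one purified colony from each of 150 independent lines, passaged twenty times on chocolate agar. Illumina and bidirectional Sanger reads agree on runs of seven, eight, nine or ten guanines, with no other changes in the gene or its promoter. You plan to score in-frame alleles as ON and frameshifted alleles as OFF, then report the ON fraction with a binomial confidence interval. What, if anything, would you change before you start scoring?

Start with the parent, which carries eight guanines and has phosphorylcholine on its pilin. That ties the eight-base run to a working gene. Runs of seven, nine and ten all shift the frame, so among your alleles only eight should score ON.

Your measurement is really the length of a repeat in copied DNA, and polymerases can slip on repeats during amplification. Could that create false OFF calls? These runs are short enough to read reliably, and Illumina agrees with both Sanger directions. Slippage would usually add a minor signal beside the true length, without replacing it in both methods.

Next, could a frameshifted allele still work? Occasional slippage during transcription or translation might yield a trace of enzyme, but an early frameshift should remove nearly all normal product. Restarting downstream is conceivable, though nothing here suggests it.

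Could an in-frame allele be inactive? You found no other changes in the gene or promoter, so every ON allele matches the functional parent. A line might lose the modification through changes in pilin itself, but you are asking about the transferase gene. Blotting every line would mix those other changes into your answer.

That leaves sampling. A passaged line may contain both states, and one colony cannot describe that mixture. However, one colony from each independent line gives 150 independent observations of whether a purified isolate retains the gene, which suits both a binomial interval and practical stock-keeping. Lines that switched off and back on properly count as ON, because you want the final state.

I would change nothing, and I am quite confident in the scoring. Count eight guanines as ON and the others as OFF, then report the fraction with its binomial interval, which will be about eight percentage points either way at its widest. Describe it as the fraction of sampled colonies with an intact gene after twenty passages of this strain on chocolate agar.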